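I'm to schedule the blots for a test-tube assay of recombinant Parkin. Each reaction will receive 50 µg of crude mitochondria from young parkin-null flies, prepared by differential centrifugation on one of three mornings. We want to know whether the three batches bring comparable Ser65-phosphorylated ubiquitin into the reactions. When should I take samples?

These preparations keep only part of the starting material, and selective recovery misleads whenever that part stands in for the whole. Crude fractions do miss much of this mark in parkin nulls, probably because swollen, disrupted mitochondria separate differently. To measure accumulation in the animals, I would need whole-fly detergent lysate.

My question, though, concerns what enters the reaction. Anything lost during isolation is absent from both the assay tube and my sample, so the finished fraction is exactly the thing to measure.

I'll take an aliquot of each well-mixed suspension just before adding Parkin, denature it immediately and freeze it. After the third morning, I'll run all three at equal protein on one gel.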